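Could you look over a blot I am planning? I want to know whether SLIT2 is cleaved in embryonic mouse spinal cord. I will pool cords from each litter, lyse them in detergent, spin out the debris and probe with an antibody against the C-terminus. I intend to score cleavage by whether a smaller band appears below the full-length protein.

Scoring one fragment is common, but it makes an undetected product look like uncut protein. In some Drosophila embryo extracts, Slit's C-terminal fragment rarely shows despite cleavage. Labs differ on this, so test how your cord lysates behave.

Run duplicate lanes and probe one for each end of SLIT2. Keep the whole membrane, since the fly fragment can run near 40 or 80 kDa and the mouse size may differ. If neither fragment appears, check detection with a positive control. Score a verified N-terminal fragment as cleavage even when its partner is missing.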